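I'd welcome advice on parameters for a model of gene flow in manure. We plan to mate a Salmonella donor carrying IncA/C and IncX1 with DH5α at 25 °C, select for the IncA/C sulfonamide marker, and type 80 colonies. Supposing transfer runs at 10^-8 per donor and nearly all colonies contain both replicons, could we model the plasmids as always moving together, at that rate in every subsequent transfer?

You would be turning rare events in one host into a rule for all hosts and all later rounds. When a marker barely transfers, selection can retrieve plasmids that have been restructured. Which ones it retrieves may vary with the recipient, and they needn't behave like their parents afterwards.

Your model could then err twice. Joint movement might be characteristic of the DH5α mating, so you would omit routes involving one replicon. And a fused plasmid might move onward far faster, sometimes a millionfold, so you would underestimate later transfer. The recipient effect has no established explanation and only mixed support from other laboratories, which makes it something to check before fixing parameters.

Distribute your typing over three counterselectable lineages, say DH5α, HB101 and a non-K-12 laboratory strain, with 20–30 colonies each. Use about four donor cultures, each against every recipient, and establish by long reads whether the replicons share a molecule. Don't pool the proportions or treat them as rates in manure.

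Next, introduce each product into the same plasmid-free host by transformation and repeat the mating, with both a common recipient and the original. If transfer leaps, give the model separate terms for rearrangement and conjugation. The former is roughly your first-round frequency divided by the conjugative plasmid's own transfer frequency.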